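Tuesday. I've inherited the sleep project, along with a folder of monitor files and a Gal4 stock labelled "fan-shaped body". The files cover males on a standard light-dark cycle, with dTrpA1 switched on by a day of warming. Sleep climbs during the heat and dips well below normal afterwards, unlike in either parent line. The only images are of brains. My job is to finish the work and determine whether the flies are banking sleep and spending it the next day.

Banking assumes that the dip follows from the extra sleep. But I'm heating every cell this driver labels, and nobody has looked below the neck. Ventral nerve cord neurons could cause the dip while brain neurons cause the climb. The parent lines would look the same either way, and so would video. I need to subtract the cord with tsh-Gal80 before anything else.

That makes six genotypes: driver with UAS-dTrpA1, driver alone and effector alone, each with and without Gal80.

I also need proof that the subtraction works. I'll cross in GFP and image brain and cord, plus and minus Gal80, without touching the settings. I'm looking for an empty cord and an intact target. If my cells turn out to express tsh, this tool is no good to me.

I'll keep males and the light cycle, since changing either could change the phenotype. Everyone goes into the incubator together for baseline at 22°C, 24 hours at 29°C, then two recovery days.

I want two separate numbers, one for the climb and one for the dip. Each is the experimental group's shift from its baseline minus the matching control's shift. Then I'll test whether each number differs with Gal80. Seeing one p-value cross 0.05 won't tell me that.

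What would I conclude? A full-sized climb without a dip means the brain promotes sleep and the dip needs tsh-positive cells, probably in the cord, so no banking claim. A smaller climb muddies things, because a true rebound could shrink with it. Keeping both leaves banking possible, but not demonstrated. Losing both means I can't pin either on the brain target alone.

Later I'll need video and arousal tests to confirm sleep, and drivers sharing the stray expression but lacking my target to narrow down the region. The precedent for a cord-dependent dip is thin, so I shouldn't assume that answer either.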